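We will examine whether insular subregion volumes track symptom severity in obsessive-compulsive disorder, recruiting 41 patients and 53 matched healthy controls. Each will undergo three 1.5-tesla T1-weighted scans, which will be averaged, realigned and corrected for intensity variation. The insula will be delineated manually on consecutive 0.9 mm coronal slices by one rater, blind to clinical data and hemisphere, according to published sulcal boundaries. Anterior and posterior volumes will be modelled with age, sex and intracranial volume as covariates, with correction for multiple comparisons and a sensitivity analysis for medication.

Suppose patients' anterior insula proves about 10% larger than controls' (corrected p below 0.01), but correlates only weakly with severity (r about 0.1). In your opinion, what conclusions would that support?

A traced volume reflects both the tissue present and where the rater draws its edges, so I would first ask whether one person's habits could produce this result. A consistently generous boundary would enlarge both groups, while erratic tracing would mostly add noise and obscure a difference. To create a 10% excess, the errors would have to follow diagnosis, which is unlikely with a blinded rater following sulcal landmarks. If the groups were anatomically alike, you would expect similar means even from an idiosyncratic tracer. Retracing a subset would quantify reliability, but the comparison does not hinge on it.

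The images themselves could differ by group, since patients might move more and blur the boundary between grey and white matter. However, on cortex roughly 3 to 4 mm thick, a 10% excess needs a systematic shift of about 0.3 to 0.4 mm. That is a lot to attribute to motion in three realigned, averaged scans without visibly poorer images, and motion more often reduces apparent grey matter. Head size and medication are already addressed by your model and sensitivity analysis.

The weak correlation needs more care. With 41 patients, an r of 0.1 has a 95% confidence interval of roughly -0.2 to 0.4. Measurement noise would also shrink it somewhat, although reliabilities of around 0.8 for both measures would only turn a true 0.125 into 0.1. A strong relationship is therefore unlikely, but a modest one remains possible.

I would conclude that the anterior insula is larger on average in these patients than in matched controls, and that you have no evidence that its volume tracks current severity. Provided the difference holds in the medication analysis, it is reasonable to report it as a structural correlate of the diagnosis. It would not show that volume is independent of severity, or whether enlargement precedes the disorder or follows from it.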